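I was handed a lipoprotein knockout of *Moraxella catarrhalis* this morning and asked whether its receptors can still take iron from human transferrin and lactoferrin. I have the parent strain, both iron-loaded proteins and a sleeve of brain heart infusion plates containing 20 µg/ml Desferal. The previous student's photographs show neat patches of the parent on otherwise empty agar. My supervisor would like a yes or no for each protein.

Before using those plates, I need to know whether a cell with no receptor would grow on them. Empty agar only tells me that the medium supplies too little iron. Under a transferrin drop, other transporters can support full growth, probably on released iron. I could call this lipoprotein unnecessary when the receptor actually depends on it.

So I will get the tbpA and lbpA receptor knockouts and plate them alongside the parent from 10 to 50 µg/ml Desferal. For each protein, I will accept only concentrations where its receptor knockout gives nothing and the parent remains vigorous. Lactoferrin grips iron more tightly, so the existing plates may serve for it, while transferrin will probably need about 30 or more. Those figures come from one strain background, so my controls get the last word.

Could I simply use 50? That would risk the opposite mistake, since losing a helper like CopB also stops growth there. I will test both ends of each range, with the controls. If my knockout still grows where the receptor knockout cannot, but fails higher up, I will suspect an indirect role and follow up with complementation and a double mutant.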